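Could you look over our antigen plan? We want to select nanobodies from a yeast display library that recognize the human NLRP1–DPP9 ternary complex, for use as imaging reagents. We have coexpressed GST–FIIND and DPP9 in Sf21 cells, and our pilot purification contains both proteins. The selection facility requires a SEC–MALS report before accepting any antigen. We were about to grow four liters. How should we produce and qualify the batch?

Hold the large culture until you have a separate source of UPA. Your antigen needs one UPA beyond the one within FIIND, and self-cleaved FIIND barely releases any. It is stable to around 70 °C. Cells normally free the fragment by degrading NLRP1's N-terminal portion, so improving cleavage will not help.

Your pilot most likely contains a short-lived binary complex. Its fractional occupancy is F/(Kd + F), where F is unbound FIIND and Kd is roughly 2–4 µM. Once F falls to 0.5 µM, only about one site in seven is filled. You could end up selecting against bare DPP9.

First, build a SUMO–UPA virus with residue 1213 immediately after SUMO. Host SUMO proteases will leave the natural N-terminus needed to engage DPP9's active site.

Second, coinfect it with DPP9 and cleavable GST–FIIND covering residues 1064–1376. I would use M1184V, since wild type makes largely uncleaved oligomers that could contaminate your antigen. Set up a small culture omitting SUMO–UPA as well. Findings vary among groups, and this will tell you whether the advice holds in your system.

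Third, bind each lysate to glutathione resin, cut off GST and run a sizing column. Keep the void and oligomers out of your pools.

Fourth, submit both pools for SEC–MALS at 0.5–1 mg/ml. Ask the operator to expect a doublet from the triple infection and to assign each part its own mass.

Fifth, compare those masses with 200 kDa for dimeric DPP9, plus 35 for FIIND and 18 for UPA. Release the batch when a front peak of 250–265 kDa appears only with SUMO–UPA. Material at 190–200 kDa is unloaded enzyme. Do not hold out for 306 kDa, which would require both protomers to be filled.

Finally, tell the facility that this composition rests on partly resolved peaks and may differ at selection concentrations. Counterselect against DPP9 alone.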